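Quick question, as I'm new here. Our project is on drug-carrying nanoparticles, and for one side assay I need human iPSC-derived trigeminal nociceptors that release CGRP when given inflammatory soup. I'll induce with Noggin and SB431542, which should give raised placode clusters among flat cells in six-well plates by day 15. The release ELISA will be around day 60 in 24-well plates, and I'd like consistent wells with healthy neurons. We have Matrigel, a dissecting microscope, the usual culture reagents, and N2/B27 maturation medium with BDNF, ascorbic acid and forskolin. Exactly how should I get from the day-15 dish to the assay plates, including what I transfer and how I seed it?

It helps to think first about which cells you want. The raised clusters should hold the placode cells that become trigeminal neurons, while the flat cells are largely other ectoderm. What if that other ectoderm helps decide which kind of neuron the clusters make? Nociceptors can mature with or without CGRP, and signals from neighbouring tissue influence the choice. Picking clusters could then give you clean, healthy wells that are useless for your ELISA.

That is as far as reasoning goes, since the neighbours might equally be dispensable. It is experimental evidence, still rather sparse, that shows they matter. Placodes grown alone usually lose their early CGRP, while those replated with the surrounding cells generally keep it and respond to inflammatory soup. Nobody has identified the cue. The seeding density is also an empirical figure, and mixing one suspension for the whole plate will help with consistency.

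On day 15, use Accutase to lift both clusters and flat cells, and gently make a single-cell suspension without any enrichment. Seed 200,000 cells/cm² on Matrigel, about 380,000 per well of your 24-well plates, in your maturation medium. Keep one extra well to co-stain for CGRP and a neuronal marker near day 55, in case your line behaves differently.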